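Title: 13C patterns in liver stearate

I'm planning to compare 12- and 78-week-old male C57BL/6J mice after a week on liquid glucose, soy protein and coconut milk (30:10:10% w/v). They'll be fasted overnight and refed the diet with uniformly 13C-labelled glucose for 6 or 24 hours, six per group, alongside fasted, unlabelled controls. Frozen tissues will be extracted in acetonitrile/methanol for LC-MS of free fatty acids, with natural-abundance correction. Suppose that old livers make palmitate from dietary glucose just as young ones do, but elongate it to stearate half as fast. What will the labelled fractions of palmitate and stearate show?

Labelled glucose supplies two-carbon units for palmitate synthesis, producing a series of mostly even-numbered mass shifts. Stearate gains label by elongation of this new palmitate, or by addition of one labelled unit to unlabelled palmitate, giving M+2. Both routes require the slowed step.

Could unlabelled fat from coconut milk hide the difference? It will dilute the label, but both ages receive the same diet, and coconut fat contains little stearate. It should lower enrichment without erasing the contrast. Fractions also depend on pool size, so the numerical prediction assumes comparable pools, which your abundance measurements can help assess.

Palmitate's labelled fraction should therefore be similar at both ages, or slightly higher in old livers if less is drawn off for elongation. Stearate's labelled fraction should be lower in old livers, roughly half the young value while labelling is still rising steadily, as is more likely at 6 hours. The gap may narrow by 24 hours, but the signature is a lower ratio of stearate to palmitate labelling in old mice.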